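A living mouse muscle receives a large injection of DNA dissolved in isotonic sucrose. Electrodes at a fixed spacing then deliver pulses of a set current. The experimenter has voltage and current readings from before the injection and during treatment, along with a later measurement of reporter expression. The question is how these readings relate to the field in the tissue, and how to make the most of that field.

Conductance is G = I/V. At fixed geometry, field scales with voltage, so constant current gives E/E_baseline ≈ G_baseline/G(t), where t is time since injection. Sucrose initially nearly halves G, nearly doubling the field. Treating that value as permanent fails because roughly 40% of the drop disappears within one minute. By five minutes, G reaches or possibly exceeds baseline, making the ratio one or less. Therefore, arm the stimulator first and pulse immediately after injecting. Waiting a minute can halve expression. These rates are thinly documented, so verify I/V during your own pulses.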